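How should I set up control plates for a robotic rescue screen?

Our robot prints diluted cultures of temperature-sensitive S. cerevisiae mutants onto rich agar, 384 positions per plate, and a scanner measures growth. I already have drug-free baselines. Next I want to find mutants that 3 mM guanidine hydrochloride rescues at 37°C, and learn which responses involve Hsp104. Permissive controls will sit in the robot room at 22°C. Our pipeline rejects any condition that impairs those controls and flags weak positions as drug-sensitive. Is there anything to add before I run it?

Change the rejection rule first. Guanidine becomes much more toxic to yeast in the cold. Wild type barely notices 3 mM at 30°C, and that dose is usable at 37°C, yet at about 22°C it can block colony formation altogether. Your pipeline could discard a dose that rescues perfectly well.

The evidence comes from qualitative plate tests on a few lab strains, with no established temperature cutoff or safe, effective cold dose. I would therefore take these precautions.

1. Move the controls into an incubator at 30°C, or as warm as your mutants permit.

2. At that temperature, print serial dilutions of wild type and representative mutants on 0, 0.5, 1, 2 and 3 mM. Include the robot's actual cell density, because a hand streak can grow where dilute spots fail. Also grow wild type on the same batch at 30°C, where normal growth argues against bad plates. Enriching the medium will not relieve the inhibition.

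3. Scan at matched times, then keep incubating to separate slow growth from none. Where colonies are countable, calculate relative plating efficiency as (colonies with drug × dilution factor) / (colonies without drug × dilution factor). For the controls, select the highest dose that dependably produces isolated colonies. Keep 3 mM in the 37°C screen.

4. Check that the selected dose still inhibits Hsp104. Passage a prion reporter through single colonies on it, then compare its cured fraction with an untreated control's on drug-free agar. Curing needs division, so time spent arrested does not count.

5. If no dose allows both growth and inhibition, switch to genetics. Transient dominant-negative Hsp104 removes Hsp104-dependent prions, and transient Hsp104 overexpression removes [PSI+].

6. Score each strain as growth with drug divided by growth without, and compare that with wild type's ratio at the same temperature. If wild type scarcely grows, reduce the dose before flagging anything. Credit a response to Hsp104 only when deleting HSP104 reproduces it without guanidine.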